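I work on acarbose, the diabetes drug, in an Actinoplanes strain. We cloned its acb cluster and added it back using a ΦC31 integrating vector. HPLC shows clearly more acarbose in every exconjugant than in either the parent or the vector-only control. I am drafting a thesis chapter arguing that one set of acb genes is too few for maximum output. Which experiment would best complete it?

Build a strain whose only acb cluster sits at the ΦC31 site. Your exconjugants gained a new cluster location along with an extra copy, and the vector-only control cannot tell you which mattered.

Delete the native region, ideally everything present on your construct, and confirm that acarbose production stops. Integrate the sequence-verified construct into this mutant and the parent, then check junctions and copy number for secondary insertions. Ferment several independent clones of each beside the parent and vector control.

Compare the titer distributions for vector only (E), the moved copy (R) and two copies (D). The difference R − E measures relocation, and D − R measures what the native copy adds. Your argument is supported if R stays near E while D is higher. If R reaches D, one copy suffices in that position, although precursors might limit both strains. Anything between suggests a shared effect. Transcript measurements cannot settle this.

The evidence for relocation gains comes from Streptomyces and is sparse and inconsistent, so check it in Actinoplanes without assuming either outcome.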